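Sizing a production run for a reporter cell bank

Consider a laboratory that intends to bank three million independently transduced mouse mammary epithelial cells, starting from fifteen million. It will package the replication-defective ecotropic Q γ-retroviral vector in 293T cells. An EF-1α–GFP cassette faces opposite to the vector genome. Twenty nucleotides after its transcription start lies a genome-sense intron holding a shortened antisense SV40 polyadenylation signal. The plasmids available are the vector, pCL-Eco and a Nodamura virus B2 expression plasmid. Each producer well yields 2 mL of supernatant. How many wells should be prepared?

The well count depends on the titer, and the choice that matters most for titer is to leave out B2.

Inverted cassettes lower yield, probably because opposing transcripts pair into double-stranded RNA. B2 suppresses RNA interference, and the intron is designed to end the opposing transcript early. Each helps separately, which makes using both look sensible. In ecotropic Q made in 293T cells, however, B2 plasmid lowers titer when the inverted EF-1α cassette carries this intron. The intron alone also outperforms B2 alone, giving roughly a million transducing units (TU) per mL.

1. Work out the requirement. Marking three million cells, or 20% of the culture, takes about three million TU.

2. Convert this to wells. At the expected titer, the requirement is about 3 mL. Two wells supply that, and a third provides a reserve and material for titration.

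3. Transfect each 9.5 cm² well by calcium phosphate with 2 μg of vector plasmid and 2 μg of the packaging plasmid pCL-Eco.

4. Harvest, filter and pool the supernatant on the normal schedule, even if the producers show no green. The intron silences the reporter in these cells, so darkness does not imply failed transfection.

5. Apply dilutions to counted mouse cells, preferably the mammary line itself. Use a dilution that leaves fewer than 25% positive, and calculate TU per mL as positive fraction × cells seeded ÷ supernatant volume in mL.

6. Divide three million by the measured titer to obtain the volume, in mL, to put on the fifteen million cells.

A laboratory that added B2 and cut its well count in expectation of a further boost would have both less supernatant and a weaker stock. Prepare three wells, using only the vector and pCL-Eco.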